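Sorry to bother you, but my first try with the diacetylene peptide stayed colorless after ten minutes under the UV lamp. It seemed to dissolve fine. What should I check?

My best bet is that the peptide dissolved but didn't pack correctly. Diacetylenes only polymerize when packed in register, so free molecules and badly aligned fibers stay colorless. Check the lamp label first, though, since that takes seconds.

- Use 254 nm light, as 365 nm needs an intense lamp and much longer. Irradiate an uncovered drop or use quartz, a few centimeters from the lamp, because glass and most plastics block it. Shield your eyes and skin.
- Check the pH. For an acidic peptide, start at 7 without added salt and compare 5 and 9. The optimum depends on sequence, especially for basic peptides. Too much charge hinders assembly, but neutralizing it can also cut polymerization, probably by changing the packing. Choose by color, since a runny sample may beat a gel.
- If no pH works, try salt, such as 10 mM calcium chloride for an acidic peptide in phosphate-free solution. Leave adjusted samples in the dark for an hour or overnight.
- The sample may be too dilute or contain too much organic solvent. Try 5 to 10 mg/mL in water.

For a quick test, irradiate drops of the original, pH-adjusted and salted solutions beside a dried spot, keeping them cool. Blue or purple usually appears within a minute or two. If only the treated or dried samples color, packing was the problem.

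If none do, test the lamp on a known diacetylene, such as a dried film of pentacosadiynoic acid. If that turns blue, confirm your peptide's mass and purity, then try warming and slowly cooling it to improve packing.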